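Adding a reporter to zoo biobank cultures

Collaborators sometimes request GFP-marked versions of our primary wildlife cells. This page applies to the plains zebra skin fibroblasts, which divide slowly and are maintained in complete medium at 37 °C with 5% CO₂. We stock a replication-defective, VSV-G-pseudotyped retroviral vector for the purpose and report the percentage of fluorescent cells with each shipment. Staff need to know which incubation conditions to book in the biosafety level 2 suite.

Infect these cells at their ordinary growth temperature.

1. Book one incubator at 37 °C. A temporary warm shift is useful for cool-grown cultures, such as turtle cells at 26 °C, where the vector is inefficient. The zebra cells already grow at a temperature that favours it.
2. Add vector with 4–8 µg/mL polybrene at about 40% confluence, which leaves room for division.
3. Incubate overnight, then replace the medium to limit polybrene toxicity.
4. Keep the plate in the same incubator and score it after about three days, so that GFP has time to accumulate.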